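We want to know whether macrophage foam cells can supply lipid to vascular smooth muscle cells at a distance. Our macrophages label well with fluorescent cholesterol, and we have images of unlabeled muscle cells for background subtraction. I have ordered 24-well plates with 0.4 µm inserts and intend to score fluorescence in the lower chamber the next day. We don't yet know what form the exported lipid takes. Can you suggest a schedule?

Fluorescence beneath an insert reports only the lipid that could cross its pores. Albumin and exosomes fit through 0.4 µm openings, but larger microvesicles and shed droplets may not. Your design could therefore miss real transfer, so give it a membrane-free arm from the start.

On day one, put labeled, washed macrophages into dye-free medium, saving the last wash to test for dye carryover.

About 24 hours later, collect that medium and pellet cells at 300 × g for five minutes. Retain any floating fat and check microscopically for stray macrophages. Do not sterile-filter, freeze, or spin it harder, since you could lose the carriers you are seeking. Give the muscle cells about 500 µL per well. Start your inserts at the same donor-to-recipient ratio, and treat additional wells with a portion of the medium passed through a 0.4 µm filter.

Image after 6 and 24 hours. Uptake from unfiltered medium shows transfer at a distance even if the inserts are negative. Loss after filtering hints at large carriers, which you would need to isolate and image to identify.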